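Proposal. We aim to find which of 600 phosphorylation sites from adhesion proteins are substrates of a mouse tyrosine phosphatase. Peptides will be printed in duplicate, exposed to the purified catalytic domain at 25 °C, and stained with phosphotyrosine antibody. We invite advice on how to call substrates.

Review. You will infer a specific action from adding a whole protein, and proteins can have effects merely through where they sit. In lipid-disrupted yeast, α-synuclein forms apparently distinctive spots, yet so does an inert protein sent to the same membrane. Your domain could sit on peptides and hide them from the antibody, so scoring against buffer alone could overcount substrates.

Signal loss cannot by itself show that phosphate has gone. Limited evidence indicates that inactive enzyme can give even more hits, for unresolved reasons. Specify a concentration-matched catalytic mutant, examining shared hits for substrate trapping, and an anti-enzyme stain to detect retained protein. Reserve the word "substrate" for peptides whose soluble versions yield dephosphorylated product in an HPLC time course.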